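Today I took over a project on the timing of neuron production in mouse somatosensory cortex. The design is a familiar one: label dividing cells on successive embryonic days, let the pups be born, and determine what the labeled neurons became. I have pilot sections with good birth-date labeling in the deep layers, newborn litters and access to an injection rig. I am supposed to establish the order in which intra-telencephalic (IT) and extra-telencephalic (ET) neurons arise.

What will count as evidence that a cell is IT? Absence of subcortical tracer will not do. Small capsule or peduncle injections mostly reach neurons born on embryonic day 13.5, leaving the non-callosal day 12.5 cohort blank. If I called those blanks IT, I could get the sequence backwards.

I therefore need to fill the corpus callosum itself while immature IT neurons still have axons there. That fixes surgery at postnatal day 5, ahead of major pruning. I will use 0.5% fluorescent cholera toxin B at two sites, about 460 nl each, after checking in pilots that it remains within the tract at two hours.

On day 10, I will count the opposite hemisphere, provided most upper-layer and layer 5A neurons are filled. My IT fraction, per layer and birth date, is traced birth-dated neurons over all birth-dated excitatory neurons.

The rest are only presumptive ET, because I cannot assume complete deep-layer filling. Some pups will get a second color subcortically, and cells that take up neither will get a separate tally and TLE4 staining.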